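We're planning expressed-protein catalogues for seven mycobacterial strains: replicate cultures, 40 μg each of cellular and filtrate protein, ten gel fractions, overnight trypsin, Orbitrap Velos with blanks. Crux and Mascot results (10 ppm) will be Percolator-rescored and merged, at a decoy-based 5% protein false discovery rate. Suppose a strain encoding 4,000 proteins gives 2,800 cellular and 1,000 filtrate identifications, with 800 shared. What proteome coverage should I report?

The two lists overlap, so the number to work from is their union: 2,800 + 1,000 − 800 = 3,000 distinct proteins out of 4,000 encoded.

One concern is whether a 5% threshold, rather than 1%, has padded that total with false identifications. The threshold itself tells you the likely size of the problem. If it applies to the final combined list, about 150 entries are expected to be false, leaving 2,850, or 71% of the proteome. The last proteins admitted are the least reliable, and they could account for a good part of the gain over a 1% list. However, even reducing coverage to two thirds would need an error rate of about 11%, more than twice your decoy estimate.

Merging can also raise the error rate, because true identifications tend to recur across lists while false ones overlap less. If the cellular and filtrate lists were each filtered at 5%, they would contain about 140 and 50 false entries. With none of those shared, the union would have an error rate near 6.3% and corrected coverage near 70%, which changes little. Carrying the decoys through the merging of engines, replicates and compartments gives you the rate for the final list directly.

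I would report 75% coverage, stated as 3,000 of 4,000 predicted proteins identified at a 5% protein false discovery rate under these culture conditions. You can add that this corresponds to roughly 70–71% after allowing for expected false identifications.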